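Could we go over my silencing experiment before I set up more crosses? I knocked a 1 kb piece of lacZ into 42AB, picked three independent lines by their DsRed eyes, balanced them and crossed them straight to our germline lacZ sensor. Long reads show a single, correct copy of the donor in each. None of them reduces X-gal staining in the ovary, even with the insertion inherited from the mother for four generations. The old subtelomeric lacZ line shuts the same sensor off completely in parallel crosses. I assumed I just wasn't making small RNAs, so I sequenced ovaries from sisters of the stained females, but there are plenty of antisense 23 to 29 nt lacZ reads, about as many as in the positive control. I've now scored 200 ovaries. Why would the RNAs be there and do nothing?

My first suspect is the DsRed marker, which sounds as though it is still in place. A strong promoter inside a piRNA cluster may alter how transcripts are made or routed, giving RNAs that are abundant but inactive. The mechanism is uncertain and markers need not always interfere, so test by removing it.

If it has loxP sites, cross to Cre, recover DsRed-negative chromosomes and cross Cre out. Confirm by PCR that the marker is gone and lacZ remains. Otherwise, delete it with Cas9 or rebuild the allele. Compare parental, marked and marker-free chromosomes after maternal transmission.

The next possibility is that the RNAs cover too little of the sensor, or an ineffective part. If both old transgenes are P-lacZ constructs, your control also targets the rest of lacZ and shared sequences near the promoter. Before crossing anything, remap both libraries to the sensor's full sequence without mismatches. Confirm that the reads are antisense to its mRNA, and compare coverage. This also catches a codon mismatch between lacZ versions. If coverage differs and excision doesn't help, insert a longer fragment that includes the sensor's 5′ transcribed region.

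Also compare the reads' first-position U bias and ten-nucleotide ping-pong overlap with the control. If these look poor, check loading by Piwi and Aub immunoprecipitation.

Finally, X-gal saturates and could hide partial repression. Run an ONPG or CPRG assay and RT-qPCR on three pools of about ten ovary pairs, alongside sensor-only controls. More staining won't help.

If that leaves it unresolved, put your exact fragment into a germline GFP sensor's 3′ UTR. Silencing would show that the RNAs work and implicate the original target.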